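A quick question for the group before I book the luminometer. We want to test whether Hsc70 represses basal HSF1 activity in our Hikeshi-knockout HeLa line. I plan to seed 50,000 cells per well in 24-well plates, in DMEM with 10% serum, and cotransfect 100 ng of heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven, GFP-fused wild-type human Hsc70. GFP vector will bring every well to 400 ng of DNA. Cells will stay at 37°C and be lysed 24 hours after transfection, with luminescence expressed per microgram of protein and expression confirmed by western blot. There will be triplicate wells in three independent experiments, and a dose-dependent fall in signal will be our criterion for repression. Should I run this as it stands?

Let's first ask whether we could see a fall at all. Strong stress could overwhelm added Hsc70, while very quiet HSF1 leaves nothing to repress. At 37°C we are testing the basal state we care about, and luciferase is usually sensitive enough. Promoter competition could mimic repression, but the GFP filler largely balances that, assuming it also uses CMV.

What happens as we raise Hsc70? A little adds almost nothing to an abundant endogenous pool, while a lot can alter protein folding throughout the cell. We need a useful rise where HSF1 acts, in the nucleus, before those general effects take over. Here the cell line matters, because Hikeshi is the nuclear import carrier for Hsc70. Its role is clearest during heat shock, and other routes may contribute at 37°C, but a GFP fusion of roughly 100 kDa will diffuse in poorly. We therefore risk loading the cytoplasm while barely changing the nuclear dose. A flat curve would then say little about repression, even with an excellent western blot.

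Would a falling curve be safer to interpret? Firefly luciferase is itself a chaperone client, so extra Hsc70 could change light output without changing HSF1 activity. Dividing by total protein corrects for cell mass, but not for folding or transfection efficiency. Three independent experiments handle random variation well, but would reproduce that bias.

We can be fairly confident that the design is ambiguous as it stands, although wild-type Hsc70 might still work. Book the luminometer, but add a matching dose series of Hsc70 carrying a nuclear localization signal, using its GFP to confirm location, and run parallel wells with a firefly reporter lacking functional heat shock elements. We then call it repression when the heat shock reporter falls with dose relative to that control.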